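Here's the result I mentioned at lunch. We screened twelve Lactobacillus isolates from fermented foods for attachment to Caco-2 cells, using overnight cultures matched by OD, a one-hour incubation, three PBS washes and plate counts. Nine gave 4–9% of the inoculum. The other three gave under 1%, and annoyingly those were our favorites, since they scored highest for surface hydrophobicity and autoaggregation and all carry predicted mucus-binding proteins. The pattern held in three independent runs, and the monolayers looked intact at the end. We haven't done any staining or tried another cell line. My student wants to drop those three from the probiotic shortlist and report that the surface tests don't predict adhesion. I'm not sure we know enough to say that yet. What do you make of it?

I'd keep all three for now. That the strongest autoaggregators all scored lowest makes me suspect the assay, and a systematic bias would repeat across three runs. There are three explanations worth considering, likeliest first.

- Clumping is distorting the counts. An attached clump of fifty bacteria gives one colony, so aggregation during the hour can make good adhesion look poor. Lyse the monolayer with 0.1% Triton X-100 for about 10 minutes, pipette and vortex thoroughly, and check dispersal under the microscope. Treat and plate the inoculum the same way, since matching OD doesn't match CFU. Also check that each isolate survives the lysis step.
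- The aggregates are washing off. Large clumps have few contacts with the cells and catch the flow. Disperse them just before adding, wash gently, and look at the washes.
- They bind mucus, which Caco-2 cells make very little of. The low result could then be real but say little about the gut. HT29-MTX cells or immobilized mucin would be a fairer test.

The quickest way to distinguish these is to look. Run the three alongside two good binders in parallel wells, plating one set and fixing the other in methanol for Gram or Giemsa staining. Inspect the wells before washing, then score about 20 stained fields blind. Include cell-free wells, because hydrophobic strains can stick to the support itself.

Plenty of attached bacteria with low CFU means a recovery problem. Clumps that disappear on washing suggest weak attachment, while bare monolayers despite a well-dispersed inoculum mean poor Caco-2 binding, and I'd move on to mucin. If the clumps won't break up, use qPCR or fluorescently labeled bacteria, with a standard curve for each isolate.

Your student may turn out to be right, as surface tests are inconsistent predictors of adhesion. So far, though, you've shown only that these three give low CFU recovery from Caco-2 cells, and one staining experiment should tell you whether you can say more.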